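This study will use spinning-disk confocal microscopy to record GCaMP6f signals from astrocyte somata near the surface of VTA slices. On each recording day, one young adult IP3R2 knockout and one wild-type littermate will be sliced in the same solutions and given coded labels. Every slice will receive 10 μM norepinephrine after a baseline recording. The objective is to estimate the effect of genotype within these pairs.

Knockout data will be interpreted only after wild-type responses are confirmed, because VTA responsiveness varies inexplicably between laboratories. Absent responses will prompt a hippocampal positive control.

Primary outcomes will be the maximum and area of (F − F0)/F0 in the first minute after onset, with F0 fixed before treatment. We will report within-pair ratios, since absolute amplitudes depend on the instrument. Responder fractions will be secondary, as most knockout somata may cross threshold despite reaching only about a third of wild-type height. That expectation is provisional, so we will examine whether sustained rises actually replace oscillations.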